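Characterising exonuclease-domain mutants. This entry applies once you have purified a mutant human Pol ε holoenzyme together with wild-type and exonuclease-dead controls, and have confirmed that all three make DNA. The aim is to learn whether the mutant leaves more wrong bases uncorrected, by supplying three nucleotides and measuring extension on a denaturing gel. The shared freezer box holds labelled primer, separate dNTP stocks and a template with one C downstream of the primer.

1. Obtain templates with a single A, G or T, and omit dTTP, dCTP or dATP respectively. On the freezer's C template, expect wild type to insert mainly A and read through much like exonuclease-dead enzyme, concealing any proofreading loss.
2. Add the other three dNTPs at 200 µM each, because cellular concentrations can make the controls indistinguishable.
3. Balance the enzymes by four-dNTP activity for a fair comparison, and provide several-hundredfold more primer-template so that stalled strands are rarely revisited.
4. Try both controls on each template first. Experience elsewhere is mixed, and your sequence may behave differently.
5. Collect four samples at one-minute intervals at 37 °C. Score 100 × full-length / (full-length + stalled), which counts only primers that reached the site.
6. Average if products increase, much primer survives and the score is stable. A growing score suggests rebinding, so lower enzyme or time.
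7. If wild type scores high, assay mismatch excision without dNTPs and try independent reagent batches, because read-through alone proves neither contamination nor a failed exonuclease.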